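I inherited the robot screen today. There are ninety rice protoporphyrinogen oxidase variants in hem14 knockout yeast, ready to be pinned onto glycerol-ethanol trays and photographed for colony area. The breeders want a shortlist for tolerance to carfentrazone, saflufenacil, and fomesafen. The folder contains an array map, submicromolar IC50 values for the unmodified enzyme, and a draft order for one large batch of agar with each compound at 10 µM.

What would a big colony mean? Nothing, unless the unmodified parent fails beside it. At 10 µM I could end up shortlisting all ninety, since inhibition on agar can take 200–600 times the enzyme IC50.

The single batch has to go too. Carfentrazone does better around pH 6, while saflufenacil favors pH 3, probably because it enters cells uncharged. Could I split the difference? With pKa 4.4, the neutral fraction, 1/(1 + 10^(pH − pKa)), drops from 96% at pH 3 to 20% at pH 5. That costs too much.

I'll order both media, acidified after autoclaving and cooling so the agar sets. Then I'll pin just the parent on each, across doubling doses centered on 100 µM carfentrazone and 500 µM saflufenacil. Those figures are only rough guides, and pins deliver their own inoculum, so I must calibrate on the robot.

Each compound gets screened wherever the parent nearly vanishes, with four biological replicates normalized to trays of matching pH and DMSO. Fomesafen might leave the parent untouched on both media even at 500 µM. If so, I'll tell the breeders it needs enzyme assays.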